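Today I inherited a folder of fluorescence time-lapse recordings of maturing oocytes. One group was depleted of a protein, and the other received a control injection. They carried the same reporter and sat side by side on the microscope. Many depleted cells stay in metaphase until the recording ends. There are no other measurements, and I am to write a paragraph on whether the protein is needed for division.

A quick paragraph saying "required for anaphase" could mistake poor tolerance of filming for an inability to divide. Every arrested cell I have was both depleted and imaged. If depletion makes imaging more harmful, the neighboring controls would escape that extra harm, and I could get a tiny P value for a protein that division normally does without.

So I need to see what depleted oocytes do away from the microscope. I will request fresh batches, with half of each injection group filmed and half left in the incubator, all carrying reporter in the same medium. We will score polar bodies at one common time and make spreads, since extrusion alone does not prove segregation.

Then I will compare the control-minus-depleted difference in the two locations. Any difference that holds up in the incubator supports a real role. Its absence, if measured precisely enough, would mean that the arrest needs imaging.

Meanwhile my draft will read: "Depleted oocytes entered anaphase less often during live imaging, which may reflect increased sensitivity to the imaging conditions."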